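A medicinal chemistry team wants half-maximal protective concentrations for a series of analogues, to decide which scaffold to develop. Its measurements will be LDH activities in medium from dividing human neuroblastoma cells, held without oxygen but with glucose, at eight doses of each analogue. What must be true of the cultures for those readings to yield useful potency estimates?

LDH escapes when membranes fail, which here probably follows an energy deficit. Without oxygen, the balance is roughly:

ATP deficit = protein synthesis cost + other costs − glycolytic supply.

Glucose sustains the supply, while serum stimulates protein synthesis. Removing serum to clean up the assay can therefore close the deficit and largely abolish injury. Now consider the quantity being fitted:

Protection = (hypoxic vehicle release − hypoxic treated release)/(hypoxic vehicle release − normoxic release).

Without injury, the denominator approaches zero and potency estimates become noise. It follows that unstarved cells should enter hypoxia in deoxygenated medium containing the full 10% serum. Serum's own LDH is additive, so percent release is 100 × (sample − blank)/(maximum − blank), using cell-free medium blanks and Triton-lysed wells for each condition.

The balance also predicts that slowing translation protects. Include 5 µg/mL cycloheximide as a positive control, and measure protein synthesis with active analogues.

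This mechanism is inferred from inhibitors in one line. Findings elsewhere vary, and serum reduction worsens hypoxic death in some non-neuronal tumour lines. Test the premise first by crossing serum presence with oxygen status at 24, 48 and 72 hours.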